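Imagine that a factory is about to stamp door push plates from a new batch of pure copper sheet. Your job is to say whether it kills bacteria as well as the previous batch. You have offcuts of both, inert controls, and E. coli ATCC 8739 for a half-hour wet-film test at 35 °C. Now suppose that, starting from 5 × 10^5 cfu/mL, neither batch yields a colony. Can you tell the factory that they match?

Not yet, because blank plates can conceal unequal kills. Apply more cells, say 2 × 10^8 cfu/mL. In this system, the half-hour log reduction shows no detectable drop from roughly 10^5 to 10^9 cfu/mL, so expect more survivors. Grow the cells as before and keep the timing, since both alter the kill.

Laboratories disagree about density, so run old and new densities together from the same cultures, briefly enough to count both. Calculate log10(control count / copper count) for each. If they agree within replicate scatter, judge the batches using the denser inoculum.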